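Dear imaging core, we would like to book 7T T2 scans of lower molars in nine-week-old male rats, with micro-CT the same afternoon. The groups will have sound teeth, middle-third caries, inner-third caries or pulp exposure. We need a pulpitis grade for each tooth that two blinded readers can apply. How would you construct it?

Thanks for the details. Any grading scale assumes that its sign is absent in health and grows with disease. Where normal tissue already displays the sign, the bottom grades merge and controls score as cases.

A scale of pulp brightness would do that to your sound group. Their horns will nearly all be bright, perhaps because of cusp wear, and middle-third lesions look similar.

We suggest grading by pattern, since peak intensity doesn't detectably rise as inflammation advances. Have both readers learn the normal horn outline from sound teeth, then examine adjacent slices. Brightness confined to the horn is "indistinguishable from normal", which neither shows nor excludes early pulpitis. Wider coronal brightness suggests spreading inflammation, and a focal dark zone at an exposure suggests the most severe grade. The scheme's accuracy is unmeasured, so confirm that held-out sound teeth score negative, and compare the grades with CD43 and CD68 staining.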